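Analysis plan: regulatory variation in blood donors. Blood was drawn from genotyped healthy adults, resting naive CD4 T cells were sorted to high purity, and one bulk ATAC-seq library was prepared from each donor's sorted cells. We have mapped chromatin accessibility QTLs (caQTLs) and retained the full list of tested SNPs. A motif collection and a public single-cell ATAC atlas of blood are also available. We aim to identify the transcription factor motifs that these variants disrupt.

The design depends on what went into each library. When a library mixes cell types, a factor working in only one of them influences a small share of peaks, and a pooled test can lose its signal among unrelated variants. Both caQTLs and controls should then be restricted to each cell type's open regions. Our libraries contain one sorted, resting population, so their peaks already represent a single cell type. Dividing them with the blood atlas would mostly shrink the counts and add tests. We will use the ordinary pooled analysis.

1. We will take all caQTL SNPs inside peaks as the foreground.

2. We will draw controls from tested, non-associated SNPs in the same overall peak list, matched on GC content and allele frequency.

3. We will score both alleles against every motif. For caQTLs, delta is the score of the more accessible allele minus that of the less accessible allele. Controls need only the absolute difference.

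4. We will call a motif altered when the absolute difference exceeds 2. Because the cutoff depends on the scoring scale, we will repeat the analysis at neighboring values.

5. For each motif, we will tabulate caQTL versus control against altered versus unaltered and apply Fisher's exact test.

6. We will correct for the number of motifs tested, inspect the counts behind each hit, and group near-identical motifs so that one factor is not counted repeatedly.

7. We will sum delta over the caQTLs for each enriched motif. A positive total links the motif to opening, and a negative total links it to closing.

8. We will check that a factor recognizing each motif is expressed in naive CD4 T cells.

Hits will be reported as candidates. Establishing which protein binds, and whether it causes the accessibility change, will require binding or perturbation experiments.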